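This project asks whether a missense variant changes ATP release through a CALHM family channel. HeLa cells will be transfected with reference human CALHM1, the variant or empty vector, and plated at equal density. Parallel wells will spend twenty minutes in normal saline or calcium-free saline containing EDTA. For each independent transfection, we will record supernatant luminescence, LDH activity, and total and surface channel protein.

We will use the response to calcium removal as the primary outcome. That choice would risk a false negative for CALHM6, which gives no detectable response even when abundant, probably because it is held inside cells until recruited. Its activity is better assessed in macrophages over three hours in calcium-containing medium with poly(I:C), LPS and 1 mM ARL 67156. Our constructs encode CALHM1, however, which is available at the surface and opens in low calcium. The standard short assay therefore applies.

Luminescence will be converted to ATP using separate standards for each saline, since chelation can affect luciferase. Within each transfection, we will subtract ATP in normal saline from ATP in calcium-free saline, then subtract the same difference for empty vector. Variant and reference values will be compared as pairs, with transfection as the unit of replication, and reported as a mean difference with its confidence interval.

Wells exceeding a prespecified LDH limit will be flagged for lysis. Surface protein measurements will help distinguish altered delivery from altered channel function.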